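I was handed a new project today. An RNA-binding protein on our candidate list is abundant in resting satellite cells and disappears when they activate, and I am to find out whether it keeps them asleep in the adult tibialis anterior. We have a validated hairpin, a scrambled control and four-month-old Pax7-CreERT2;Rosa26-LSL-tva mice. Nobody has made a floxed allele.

Satellite cells in uninjured muscle can take up enough RCAS to score, despite its preference for dividing cells. I can therefore skip injury, which would itself wake them. Three days after tamoxifen, I'll start three daily tail-vein doses of concentrated mCherry-shRNA RCAS, then harvest three weeks after finishing. Red single cells in controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD and more red fibers per red single cell would indicate lost quiescence. Results elsewhere are mixed, so I'll first measure what fraction of Pax7+ cells turns red.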